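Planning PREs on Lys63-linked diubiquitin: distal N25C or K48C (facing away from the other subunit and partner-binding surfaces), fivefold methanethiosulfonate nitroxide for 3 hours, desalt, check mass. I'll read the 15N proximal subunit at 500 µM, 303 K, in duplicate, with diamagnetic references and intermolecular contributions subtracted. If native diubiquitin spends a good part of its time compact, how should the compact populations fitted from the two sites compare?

Both labels report on the same equilibrium from different positions. Because the PRE falls with the sixth power of distance, N25C and K48C can give quite different profiles on the proximal subunit, with different residues affected and different magnitudes. The compact population, though, belongs to the molecule and should be the same wherever you observe it from.

That assumes the cysteine and nitroxide leave the equilibrium alone. To shift it appreciably, they would need to disturb the fold, the linkage or the contacts between subunits. Ubiquitin is very stable, both positions are on its surface, and yours face away from the other subunit and the binding surfaces. Changing distal Lys48 also leaves the Lys63 linkage intact. There is little reason to expect a meaningful shift, and two separate sites would be unlikely to produce the same one, so your comparison already tests this.

The mass check confirms labelling, and subtracting the intermolecular contribution removes the effect of encounters between molecules at 500 µM. Fit each site with a flexible label, and take the uncertainty from the range of acceptable ensembles as well as the duplicates, since distance and population partly trade off.

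The two sites should give substantial compact populations that agree within fitting uncertainty, and one ensemble should account for both datasets. You can take that shared value as your estimate for native diubiquitin under these conditions.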